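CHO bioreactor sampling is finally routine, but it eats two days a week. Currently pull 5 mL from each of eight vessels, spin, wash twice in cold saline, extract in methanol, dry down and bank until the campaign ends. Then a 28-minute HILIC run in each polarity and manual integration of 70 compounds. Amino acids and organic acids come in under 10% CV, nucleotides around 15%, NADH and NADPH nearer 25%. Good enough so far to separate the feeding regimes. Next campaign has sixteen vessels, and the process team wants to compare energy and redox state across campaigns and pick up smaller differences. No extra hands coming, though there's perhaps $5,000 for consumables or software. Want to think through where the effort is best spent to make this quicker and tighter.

I'd put the effort into the harvest first, then automate integration. ATP and NADPH turn over in seconds, so spinning and washing can shift the state I want to measure, while drying and banking probably account for much of the 25% CV.

I'll try gentle vacuum filtration of 2 to 5 million cells, with one brief saline rinse, getting the filter into 1 mL of cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid within 30 seconds. After three minutes on ice, I'll neutralize with 87 µL of 15% ammonium bicarbonate, spin and store liquid aliquots at -80 °C. I'll run the cofactors the same day unless the storage test below shows they keep. If filters clog or cells leak, the fallback is a 30-second spin with no wash, plus a spent medium blank, though that compromises compounds abundant in the medium.

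Comparing campaigns needs a fixed anchor. I'll add labeled yeast extract or labeled nucleotides to the extraction solvent, run fresh calibration curves and include single-use aliquots of one reference extract in every batch. Cofactor standards need making fresh, since the reference will age too. I'll report energy charge and redox ratios from concentrations, and normalize pools to viable cell volume because CHO cells swell during fed-batch.

Most of the time saving should come from Skyline, which is free, with a fixed list of 70 compounds and manual review of doubtful peaks only. Polarity switching would halve instrument time if I still get about 12 points across each peak. Otherwise, I'll check whether negative mode alone covers enough.

I'd spend roughly $3,000 on standards, $1,200 on filtration and $800 toward a spare column. Before the campaign, I'll compare six replicate harvests by each method from one vessel, injecting them fresh and after one and four weeks. That separates harvest error from storage loss. I'll switch if cofactor CVs approach 15% and energy charge holds around 0.9, keeping a few paired samples to bridge to the old data.

NADP+ and NADPH losses may also vary with feeding regime, which could distort or even reverse a difference despite tight CVs. I'll spike each separately at extraction into spare samples from contrasting regimes, check that recovery differs by much less than the effects we want to detect, and treat the old NADP results as provisional.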